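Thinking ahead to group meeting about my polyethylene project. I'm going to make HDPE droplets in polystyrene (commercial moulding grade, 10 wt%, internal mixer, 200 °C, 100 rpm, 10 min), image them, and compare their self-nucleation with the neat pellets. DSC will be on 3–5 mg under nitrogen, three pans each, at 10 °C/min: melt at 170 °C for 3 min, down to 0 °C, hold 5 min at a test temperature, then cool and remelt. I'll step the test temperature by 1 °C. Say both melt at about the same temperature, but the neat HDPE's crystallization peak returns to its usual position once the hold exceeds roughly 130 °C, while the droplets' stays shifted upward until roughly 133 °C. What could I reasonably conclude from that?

It helps to follow a polyethylene chain through your protocol. It first spends ten minutes being sheared at 200 °C, which the pellets are spared, so oxidation or branching could masquerade as a droplet effect. To preserve nuclei for another 3 °C, though, the damage would need to create appreciably more stable crystals or chains with much longer memory. That is unlikely for normally stabilized HDPE under these ordinary conditions, and the matching melting temperatures offer some reassurance. Flow orientation should relax during the 170 °C melt. Running neat HDPE through the mixer would close the question cheaply, but I expect little change.

The chain then crystallizes on the way to 0 °C, well within reach even for clean droplets. During the five-minute hold, most crystals melt, while a few remnants or ordered regions may survive. The polystyrene is softened but far too viscous to allow much coalescence, so the chain stays in its droplet. Thermal lag in such small samples during a hold cannot plausibly supply 3 °C.

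On cooling, the chain's surroundings matter. In neat HDPE, efficient impurities start crystallization early and growth spreads throughout, so weak surviving nuclei can go unnoticed. In a droplet lacking those impurities, the chain waits for deeper undercooling, giving weak nuclei a chance to act. This could plausibly account for a few degrees, so it limits your claim about mechanism, although the self-nucleation detected is still real.

You can reasonably conclude that dispersion extends detectable self-nucleation by about 3 °C, with the boundary of the fully erased melt, Domain I, moving from roughly 130 to 133 °C. If melting has finished below 133 °C, that supports melt memory in the droplets, so show the endotherm's end alongside the crystallization peaks. These data alone do not distinguish nuclei stabilized by the interface from nuclei that isolation makes visible.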